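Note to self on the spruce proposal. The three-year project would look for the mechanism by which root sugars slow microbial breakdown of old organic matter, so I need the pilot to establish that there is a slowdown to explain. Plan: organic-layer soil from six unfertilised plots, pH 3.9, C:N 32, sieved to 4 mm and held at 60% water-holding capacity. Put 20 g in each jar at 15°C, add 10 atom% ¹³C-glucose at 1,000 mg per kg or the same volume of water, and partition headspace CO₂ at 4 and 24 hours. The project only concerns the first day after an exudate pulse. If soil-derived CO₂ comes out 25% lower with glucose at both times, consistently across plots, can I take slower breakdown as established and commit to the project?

Carbonate could distort the partitioning, but at pH 3.9 there should be essentially none, and little CO₂ will remain as bicarbonate. Isotopic fractionation is minor against a 10 atom% label. Both sets of jars are sieved and wetted alike, and the dose, about 5.6 mmol per kg, is too small to cause appreciable osmotic stress in moist organic soil. Only 20 mg of glucose enters each jar, so oxygen shortage is unlikely with ordinary headspace. Longer-term reversal of the effect is irrelevant to a project about the first day. A consistent 25% fall in soil-derived CO₂ would therefore be believable.

The difficulty is what that CO₂ represents in each jar. Microbes given water must run on dissolved soil compounds and their own reserves. Microbes given glucose have another fuel, and can spare those reserves or put unlabelled carbon into biomass instead of respiring it. Meanwhile, extracellular enzymes already in the soil could go on cleaving old organic matter at an unchanged rate. The label separates glucose carbon from everything else, but cannot separate old organic matter from microbial stores or fresh solubles. Both readings fall in the period when such fuel switching is plausible, and it could occur in all six plots, so agreement across times and plots would not exclude it.

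Could the missing carbon simply be found in the biomass? Assuming a basal respiration of 50 mg C per kg per day, the deficit would be about 12 mg per kg, against a biomass typically above 1,000 mg C per kg in organic layers. Fumigation and extraction would not resolve that. A longer incubation would not isolate the first day's breakdown either, and potential enzyme assays mainly report how much enzyme is present. The pilot needs a measure of the breakdown step itself.

It is fairly certain that this result would establish only lower respiration of unlabelled carbon, leaving a true slowdown possible but unproven. Do not commit yet. Add parallel glucose and water jars measuring gross depolymerisation at both times, for instance amino acid release by isotope pool dilution, which tests the protein fraction. Commit if that rate also falls consistently.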